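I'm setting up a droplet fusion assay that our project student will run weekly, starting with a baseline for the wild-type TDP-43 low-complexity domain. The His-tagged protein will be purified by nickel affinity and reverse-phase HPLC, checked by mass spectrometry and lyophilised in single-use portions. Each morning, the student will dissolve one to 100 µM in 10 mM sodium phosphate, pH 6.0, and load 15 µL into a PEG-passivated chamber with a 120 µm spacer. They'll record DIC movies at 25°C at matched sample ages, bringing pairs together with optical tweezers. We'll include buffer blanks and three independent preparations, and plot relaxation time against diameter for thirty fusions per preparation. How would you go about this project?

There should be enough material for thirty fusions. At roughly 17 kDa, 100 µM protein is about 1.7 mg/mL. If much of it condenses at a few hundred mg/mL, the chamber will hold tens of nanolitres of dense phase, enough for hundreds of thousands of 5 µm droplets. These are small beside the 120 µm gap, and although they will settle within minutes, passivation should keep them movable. That estimate, however, gives only the amount of dense phase, and I assumed the droplet size. What establishes that this recipe gives droplets that grow to several microns and merge? The domain is sticky and can stiffen, and the plan commits to one concentration straight from powder. Matching ages makes samples comparable, but if growth stalls before imaging begins, they will all be equally unusable and there will be no relaxation times to plot.

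Equilibrium reasoning suggests that more protein simply gives more droplet material, so it cannot supply the answer. What has been found experimentally for this domain in dilute phosphate at pH 6 is that 100 µM tends to give submicron droplets that stick together without merging, even when held in contact. At around 40 µM, droplets reach a few microns and fuse, while much lower concentrations give only occasional fusion. The cause is unproven and the evidence is limited, so the window may shift with your construct.

I would lower the working concentration to 40 µM and confirm it before handing over, by comparing 20, 40 and 100 µM at equal ages and the same measured pH, since residual HPLC acid scales with the powder. Judge by droplet size and the fraction of contacts that merge, because the cloudiest sample may not fuse at all.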